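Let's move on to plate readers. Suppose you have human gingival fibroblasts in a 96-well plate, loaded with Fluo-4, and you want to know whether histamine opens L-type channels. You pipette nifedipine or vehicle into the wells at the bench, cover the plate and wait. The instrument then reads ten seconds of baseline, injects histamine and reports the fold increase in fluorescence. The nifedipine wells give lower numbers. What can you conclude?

You can conclude very little, because the reader started too late. In some non-excitable cells, even 1 µM nifedipine raises calcium by itself. That inflates your denominator and may deplete stores, and both look like inhibition. We have little evidence on which fibroblasts do this, so test yours.

First, depolarise some wells with about 50 mM KCl in place of equal NaCl, then give histamine. If only histamine works, L-type channels are unlikely to matter.

If potassium works too, make the crucial change and let the instrument add the blocker. Read fresh wells for two minutes, inject light-protected nifedipine to 1 µM, and keep reading for five to ten minutes. Calculate (F − F₀)/F₀, where F is background-corrected fluorescence and F₀ is its pre-drug mean. Compare that with vehicle injections.

Does nifedipine lift the signal? Then switch to a structurally unrelated blocker and vet it the same way, since subtraction cannot refill a store. Is the signal flat? Then inject histamine. Believe in an L-type contribution when a blocker that is quiet alone cuts both the potassium and histamine responses.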